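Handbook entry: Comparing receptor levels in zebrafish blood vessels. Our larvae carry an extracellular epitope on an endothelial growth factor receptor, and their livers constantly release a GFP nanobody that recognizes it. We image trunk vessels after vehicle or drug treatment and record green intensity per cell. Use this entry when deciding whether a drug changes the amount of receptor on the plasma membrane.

1. Sum punctate and diffuse green separately in controls. Nanobody follows receptor inside, where it can dominate the signal despite acidity and degradation.
2. Check puncta against endosome markers, because surface clusters look similar.
3. Calculate total divided by surface fluorescence. Completely blocking uptake dims cells unless surface signal rises by at least that factor.
4. If internal signal dominates, suspect reduced endocytosis when brightness and puncta both fall, since surface receptor may even have increased.
5. Confirm with a surface-selective pHluorin tag, because evidence for this behavior across receptors is thin.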